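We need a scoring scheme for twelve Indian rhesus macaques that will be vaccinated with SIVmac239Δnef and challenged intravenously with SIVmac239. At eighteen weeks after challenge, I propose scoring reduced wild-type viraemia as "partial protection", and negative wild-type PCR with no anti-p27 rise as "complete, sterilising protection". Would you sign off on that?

I would hold back "sterilising". Challenge-specific Nef responses turn up in node CD8+ T cells even among completely protected animals, and probably mark controlled or cleared infection.

Add time-matched, unchallenged SIVmac239Δnef vaccinees to check for cross-reactivity. Working blind, test everyone's mesenteric node cells for cytokine responses to challenge-specific Nef peptides, and stain spleen for wild-type Nef. With your vaccine, expect protected spleens to look uninfected, so a blank stain settles little.

Report responses confined to challenged animals as probable contained infection. Nobody yet knows whether they alone warrant reclassification, so keep those animals scored as complete.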